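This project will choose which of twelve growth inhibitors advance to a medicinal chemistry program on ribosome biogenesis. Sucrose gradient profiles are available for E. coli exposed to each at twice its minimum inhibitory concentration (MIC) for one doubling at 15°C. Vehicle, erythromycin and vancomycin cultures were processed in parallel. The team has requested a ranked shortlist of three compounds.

Ranking will depend on evidence that each compound traps real precursors. Endpoint 40S area will not set the order, because it could reward cell damage. Vancomycin itself can generate a particle there under these conditions, possibly by lysis. As this effect is poorly characterized, we will inspect that control without requiring it to be flat.

The first criterion will be early onset. We will add [14C]-uridine at dosing and profile all compounds and controls at about 1%, 15% and 100% of a doubling. If turbidity drops, RNA leaks or vancomycin develops a peak, only earlier harvests will be scored.

The second will be composition. Peaks must show raised immature/total rRNA relative to equivalent vehicle fractions and contain assembly factors such as DeaD or RbfA.

The third will be maturation. After washout and addition of 1000-fold excess unlabeled uridine, we will follow label into mature particles for three hours. A vehicle chase will account for residual incorporation during roughly the first half hour.

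Because translation inhibitors can disturb assembly indirectly, finalists must also spare bulk translation, cell-free translation and ribosomal protein synthesis above the MIC. We will advance fewer than three if necessary.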